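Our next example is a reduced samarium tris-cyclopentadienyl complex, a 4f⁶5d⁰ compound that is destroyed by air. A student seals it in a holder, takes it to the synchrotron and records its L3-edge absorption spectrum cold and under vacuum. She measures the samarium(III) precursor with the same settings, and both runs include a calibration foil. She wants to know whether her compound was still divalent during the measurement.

She should compare the positions of the white lines, the main absorption peaks. Let us recall when that would be a weak test. If reduction puts the electron in a diffuse 5d orbital, as it does for holmium with these ligands, the peak usually falls by only 0.2–1 eV, and an intact sample looks oxidized. There we would take second derivatives and check that the precursor's minimum, 2–3 eV below its peak, has vanished.

But her ion is 4f⁶5d⁰. The added electron went into 4f, which lowers the white line by 7–8 eV, so the two oxidation states are easy to separate. Samarium(II) also keeps the shoulder responsible for that minimum, so finding it would say nothing about oxidation.

She therefore proceeds in the ordinary way. She aligns the spectra using the foil, normalizes them and overlays them. A white line 7–8 eV below the precursor's identifies samarium(II). She then looks for a contaminant peak at the trivalent position and compares early and late scans to see whether one grows.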